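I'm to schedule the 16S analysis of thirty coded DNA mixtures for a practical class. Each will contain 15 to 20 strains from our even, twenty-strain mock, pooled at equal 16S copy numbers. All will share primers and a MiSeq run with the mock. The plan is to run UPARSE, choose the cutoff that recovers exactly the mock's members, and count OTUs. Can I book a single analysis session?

That depends on whether a rule fitted to one reference can be carried straight to everything else. It fails when the real targets include fainter ones than the reference contains, much as selecting Thetis immune cells by a marker protein misses those expressing little of it. With stool or soil, this calibration could delete rare residents, and I'd need time to examine gentler filters.

But what would be faint here? These are the mock's own strains, evenly pooled, each supplying at least 5% of the template. Even a strain that amplifies poorly is represented in the calibration. Simple, even communities like these are where the approach fits.

I'll book one session, set the cutoff on the mock, and apply that per-sample percentage to all thirty mixtures.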